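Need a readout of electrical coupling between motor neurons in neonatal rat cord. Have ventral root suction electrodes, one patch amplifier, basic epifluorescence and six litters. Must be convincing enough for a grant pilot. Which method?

Patch a motor neuron and stimulate its ventral root below threshold for its own axon. Antidromic spikes in coupled neighbors produce a graded, short-latency depolarization, an established readout that needs only one amplifier.

Use hemisected cords at P0 to P4, since coupling declines quickly with age. Identify cells by their antidromic spike, then reduce the 0.1 ms shock and average 20 to 30 sweeps at several intensities. If the cell's own axon is recruited first, eliminate its antidromic spike by collision with one evoked at the soma.

To convince reviewers, show that the potential changes little with membrane voltage and survives synaptic block, because motor axon collaterals also excite motor neurons chemically. Nominally calcium-free solution with raised magnesium handles that. Then apply 100 µM carbenoxolone for 20 to 30 minutes, checking that antidromic spikes persist, as it has nonspecific effects. Repeat the shocks just outside the cell to measure the field potential for subtraction.

Spend one litter on setup and aim for 10 to 15 cells across the rest. Include 0.2 to 0.5% Neurobiotin and fill just one cell in a few drug-free cords, since fluorescent streptavidin on sections may reveal coupled clusters under your microscope. Treat that as supporting evidence, because dye transfer can fail in coupled cells.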